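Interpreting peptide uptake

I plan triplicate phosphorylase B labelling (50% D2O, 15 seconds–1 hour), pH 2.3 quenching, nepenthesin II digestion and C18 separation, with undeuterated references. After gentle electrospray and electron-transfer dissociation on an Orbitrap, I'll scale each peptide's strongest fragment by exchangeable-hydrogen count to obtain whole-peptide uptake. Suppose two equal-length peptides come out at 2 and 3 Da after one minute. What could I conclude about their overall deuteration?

Let's start with what we measure: a c or z fragment's mass shift reports only the deuterium on the residues it contains. Scaling that to the whole peptide assumes the fragment is representative, which would hold if deuterium had scrambled across all exchangeable sites before cleavage. But gentle electrospray with electron-transfer dissociation is precisely how we suppress scrambling. The label stays largely where it went in, and in folded phosphorylase B after one minute, neighbouring stretches can differ greatly.

How much could that matter? Let's draw two peptides, each carrying 2.5 Da, and take a fragment covering half the sites of each. If one fragment holds 1 Da and the other 1.5 Da, we calculate 2 and 3 Da with no true difference at all. Quite modest unevenness is enough. The strongest fragment is selected by charge and fragmentation chemistry, so it needn't be representative, and neither triplicates nor undeuterated references expose the bias.

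We therefore can't conclude that the peptides carry 2 and 3 Da, or even that the second carries more. We should take whole-peptide uptake from each intact precursor's centroid shift, with a fully deuterated control to correct for differing back-exchange, and use the fragments to locate the label.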